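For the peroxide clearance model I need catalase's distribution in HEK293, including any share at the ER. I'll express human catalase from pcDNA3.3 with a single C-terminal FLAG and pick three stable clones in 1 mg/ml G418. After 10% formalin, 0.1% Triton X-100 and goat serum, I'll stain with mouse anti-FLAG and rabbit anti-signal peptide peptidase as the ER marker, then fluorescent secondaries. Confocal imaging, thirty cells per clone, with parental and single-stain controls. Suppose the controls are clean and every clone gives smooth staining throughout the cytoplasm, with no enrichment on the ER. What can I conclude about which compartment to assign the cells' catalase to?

Smooth staining surprises me, because catalase normally appears in peroxisomal puncta. Its import depends on PEX5 recognising the last four residues, KANL, including the free carboxyl end. A C-terminal FLAG removes that free end, so I would expect this construct to stay largely cytosolic in every clone. Parental and single-stain controls can't reveal this, since the antibody is correctly reporting a misplaced protein.

Could tagged subunits enter by forming tetramers with endogenous catalase? Some might, but probably too few under strong CMV-driven expression. Overexpression can also overwhelm catalase's relatively weak import, and the resulting cytosolic brightness could hide a small ER pool.

I can therefore conclude only that catalase-FLAG is cytosolic, most likely because the tag blocks targeting. That neither places the cells' own catalase in the cytosol nor excludes a share at the ER. For the model, I would provisionally assign it mainly to peroxisomes. To measure the shares, I would stain endogenous catalase in parental cells alongside PMP70 or PEX14 and the ER marker, then estimate the cytosolic fraction by selective digitonin release. If a tag is needed, I would put it at the N-terminus and keep expression low.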